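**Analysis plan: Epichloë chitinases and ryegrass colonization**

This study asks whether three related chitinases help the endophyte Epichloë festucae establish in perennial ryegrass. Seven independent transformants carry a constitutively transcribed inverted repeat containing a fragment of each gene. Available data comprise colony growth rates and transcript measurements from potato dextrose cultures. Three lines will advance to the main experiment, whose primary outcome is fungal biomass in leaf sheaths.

Line selection will rest on expression in colonized sheaths, because targets suppressed in culture may be unsuppressed or overexpressed in grass. Whether mutualists behave this way remains uncertain.

All candidates, wild type and an empty-vector control will be sampled during early and established colonization, in biological triplicate. Each chitinase will be quantified separately as 2^(−ΔΔCq), using efficiency-validated primers outside the repeat, stable fungus-specific references, and stage-matched wild type in sheaths as calibrator. Lines will advance only if every target is reduced. Should none qualify, we will redesign or confine conclusions to the silenced genes.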